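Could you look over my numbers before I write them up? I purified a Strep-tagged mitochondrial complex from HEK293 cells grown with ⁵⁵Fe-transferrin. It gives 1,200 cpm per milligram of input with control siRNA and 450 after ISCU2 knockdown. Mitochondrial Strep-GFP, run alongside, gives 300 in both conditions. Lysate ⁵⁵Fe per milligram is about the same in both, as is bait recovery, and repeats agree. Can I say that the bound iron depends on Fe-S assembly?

Yes, you can read this in the usual way. ISCU2 knockdown becomes misleading when cells respond as though starved of iron and load their mitochondria with it, probably forming aggregates that come down with the resin. That can hide cluster loss, and one then has to deplete the ligating subunits instead. It would show up as increased lysate iron and higher control counts. Both are level in your samples, so the comparison stands.

Subtract the GFP background from each condition. Specific binding goes from 1,200 − 300 = 900 to 450 − 300 = 150 cpm per milligram, leaving about one sixth. Calculate this for each repeat, and show the spread beside blots for ISCU2, the bait and its partners. Equal bait recovery means that you have not simply purified less of the tagged protein.

Report that iron binding depends on ISCU2, which supports an Fe-S cluster. Assigning its type would take spectroscopy or a structure. Background behavior differs between laboratories, so keep checking lysate iron and the GFP control, especially if you lengthen the knockdown.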